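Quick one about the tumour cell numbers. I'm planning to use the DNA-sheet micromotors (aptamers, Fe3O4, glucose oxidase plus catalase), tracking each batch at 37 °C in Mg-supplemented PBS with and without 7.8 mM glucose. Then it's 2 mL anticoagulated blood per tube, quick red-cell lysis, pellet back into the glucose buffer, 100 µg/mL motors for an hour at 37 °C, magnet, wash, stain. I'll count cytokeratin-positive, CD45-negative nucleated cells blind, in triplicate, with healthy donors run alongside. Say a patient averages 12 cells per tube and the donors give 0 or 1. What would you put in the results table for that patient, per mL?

Let's walk the tube through and see what each addition does. The anticoagulant comes first: EDTA or citrate could take up the magnesium that stabilises the DNA sheets and aptamers. But we dilute it during lysis, discard the supernatant and resuspend in magnesium-supplemented buffer. That leaves roughly tens of micromolar EDTA at most, or somewhat more citrate, against presumably millimolar magnesium.

Next we might worry that blood proteins and nucleases foul the motors, making the buffer tracking flattering. The same spin removes most of the plasma and released haemoglobin, so the motors work in nearly the medium we tracked them in. Leukocytes and debris could still reduce capture somewhat, but we are counting stained cells, and motor speed never enters the calculation. Glucose oxidase does make peroxide, but catalase removes it, and we only need cells intact enough to stain.

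Then we have the lysis, tube walls, magnet and washes, each of which can lose a few cells, while the aptamer will miss cells lacking its target. Those losses would matter if we claimed the absolute number in the circulation, which would need a spike-recovery measurement. They don't invalidate a detected count, and donors at 0 or 1 show that background is far too low to explain 12.

So we divide 12 by the original 2 mL and enter 6 cytokeratin-positive, CD45-negative nucleated cells per mL of blood, with the triplicate spread. We label that as detected cells, uncorrected for recovery, and list the donors alongside at 0 to 0.5 per mL without subtracting them.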